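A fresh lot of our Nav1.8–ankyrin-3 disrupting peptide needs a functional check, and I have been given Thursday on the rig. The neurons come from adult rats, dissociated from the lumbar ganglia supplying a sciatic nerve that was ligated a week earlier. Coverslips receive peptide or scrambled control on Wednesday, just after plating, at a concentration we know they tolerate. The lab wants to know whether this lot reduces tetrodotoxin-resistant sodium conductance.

Do these cells need anything before I record? This kind of peptide can look inert in resting neurons from uninjured animals, and those cultures need cAMP stimulation just before patching. Mine come from the ganglia of a ligated nerve, however. Injury already provides the state in which ankyrin disruption lowers conductance, so I will run the ordinary comparison without added stimulation.

After 24 hours of treatment, I will alternate peptide and scrambled coverslips, selecting neurons under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin. I will hold at −70 mV and step from −60 to +60 mV in 10 mV increments, for 100 ms each. Adult neurons can produce larger voltage errors, so I will compensate series resistance by 60–80% and reject poorly clamped cells.

Conductance is peak current density divided by the difference between its test voltage and the sodium reversal potential. I will aim for 16 × (SD/difference)² cells per group, booking more days as needed. The lot passes if the confidence interval, adjusted for culture, shows a reduction against scramble.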